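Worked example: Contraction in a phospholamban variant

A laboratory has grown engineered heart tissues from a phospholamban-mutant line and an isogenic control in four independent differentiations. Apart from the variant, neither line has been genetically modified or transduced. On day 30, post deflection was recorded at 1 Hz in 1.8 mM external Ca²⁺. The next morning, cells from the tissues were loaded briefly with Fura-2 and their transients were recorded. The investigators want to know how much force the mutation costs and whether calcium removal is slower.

A hasty report might call the force deficit an underestimate because a calcium indicator was used. That would be wrong here. The concern arises when tissues express a sensor such as GCaMP during culture. Prolonged calcium buffering can relieve stress in mutant cells while weakening controls, narrowing the difference between them. These tissues expressed no sensor, and the dye arrived a day after force was recorded. The ordinary comparison is therefore appropriate.

1. Convert each tissue's post deflection to active force, multiplying the displacement between relaxation and peak contraction by the calibrated post stiffness. Confirm that the tissue followed the pacing, and apply the same exclusion rules to both lines.

2. Calculate R = mean mutant force / mean control force within each differentiation. The fractional deficit is 1 − R. Age, pacing rate and external Ca²⁺ are already matched.

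3. Combine the differentiations, keeping them as the independent replicates. A simple approach is to average the four values of ln R and calculate a t interval with three degrees of freedom. Exponentiate the mean and its limits, then subtract each from one to obtain the deficit and its interval.

4. Plot absolute forces by genotype and batch, so that readers can see whether one unusual differentiation drives the result.

5. Compare background-corrected Fura-2 ratios under matched loading, temperature and pacing. Keep loading light, since the dye does buffer calcium during the recording. Report amplitude, the decay constant and time to 80% decay, again accounting for batch. The last measure can reveal a slow tail that the other two miss.

6. Report the force deficit as the mutation's effect in this genetic background under these culture conditions, with the transients alongside it.

No additional vector groups or adjustments are needed, because a dye added afterwards cannot have altered the forces.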